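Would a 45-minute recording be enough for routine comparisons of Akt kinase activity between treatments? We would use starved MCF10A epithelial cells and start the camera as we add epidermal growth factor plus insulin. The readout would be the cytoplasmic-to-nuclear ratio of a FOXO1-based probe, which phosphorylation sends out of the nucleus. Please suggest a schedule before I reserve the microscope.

Reserve an overnight slot. In starved MCF10A cells under that stimulus, the probe needs about an hour to become Akt-specific, so your entire recording would show a response you couldn't attribute solely to Akt.

Titrate two Akt inhibitors, such as MK2206 and ipatasertib, in parallel wells, and identify when each suppresses the response. Discard at least the first hour. Pick a window within the suppressed period, say hours 9–18, beyond any saturation in the first 4–8 hours. Compare treatments using each cell's median ratio in that window.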